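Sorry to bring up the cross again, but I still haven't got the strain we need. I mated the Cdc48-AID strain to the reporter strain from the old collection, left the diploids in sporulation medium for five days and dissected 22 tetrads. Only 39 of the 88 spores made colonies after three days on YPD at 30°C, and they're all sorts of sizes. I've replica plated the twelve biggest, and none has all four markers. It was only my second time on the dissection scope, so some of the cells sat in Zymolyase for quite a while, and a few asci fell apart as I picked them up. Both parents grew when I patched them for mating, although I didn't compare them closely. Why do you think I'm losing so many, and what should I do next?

My best bet is that the old reporter strain is aneuploid or has diploidised. It could still mate, but would give unbalanced spores, which fits 44% viability with assorted colony sizes. Next is a sick Cdc48-AID allele, especially with TIR1, and then overdigestion. No need to apologise, and you may already have your strain: with four unlinked markers, twelve spores would miss it nearly half the time, and the biggest may be biased against it.

Give the plates two more days, then score every colony. If AID spores, or those with both AID and TIR1, are scarce or consistently small, blame the degron. Germinate at 25°C and, if TIR1 is responsible, use an inducible version or OsTIR1(F74G).

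If the losses ignore genotype, check both parents by flow cytometry against a known haploid, and dissect a good wild-type diploid alongside your cross. Poor viability in both points to technique. Digest for only five to ten minutes, dilute gently, keep on ice and pick only intact tetrads. If only your cross fails, cross each parent to wild type to find the culprit, and replace it with a fresh isolate.

Once viability is good, 40 tetrads should give about ten candidates. Check the ploidy of anything you keep from this round. If the old strain is faulty, transforming the reporter into your Cdc48-AID strain is probably quickest.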